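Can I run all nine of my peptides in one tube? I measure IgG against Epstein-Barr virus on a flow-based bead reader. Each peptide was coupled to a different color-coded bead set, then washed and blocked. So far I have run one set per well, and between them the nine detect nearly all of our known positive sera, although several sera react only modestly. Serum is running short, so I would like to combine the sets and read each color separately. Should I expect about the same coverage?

Yes. Pooling costs signal when different peptides share one surface, probably because an antibody rarely finds identical neighbors for both arms and washes off. Modest responses can then disappear even with antigen in excess. Labs report differing results for small mixtures, so anyone using a mixed coating should give it its own cutoff and check it against separate wells on the same sera.

Your peptides were coupled separately, however. Each bead still carries just one, whatever floats beside it. Combine the sets, keep a cutoff for each, and run your usual singleplex-versus-multiplex verification.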